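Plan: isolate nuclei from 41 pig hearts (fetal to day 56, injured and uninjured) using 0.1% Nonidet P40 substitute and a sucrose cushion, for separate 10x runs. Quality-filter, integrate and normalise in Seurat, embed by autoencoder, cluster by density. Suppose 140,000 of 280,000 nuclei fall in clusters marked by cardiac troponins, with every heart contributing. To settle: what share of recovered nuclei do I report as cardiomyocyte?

Detergent lysis releases nuclei, the sucrose cushion removes much of the debris, and each retained 10x barcode represents approximately one nucleus. Clusters are identified by their expression profiles, and cardiac troponins are well-established cardiomyocyte markers from fetal life onward. Ambient troponin RNA can reach other droplets, but it generally adds a low background across clusters, whereas these clusters are distinguished by the markers. Contributions from every heart also argue against a cluster peculiar to one run.

Pig cardiomyocytes become multinucleated after birth, and nuclear recovery can differ between cell types. Would that alter the figure? It would if I were estimating the fraction of cells in the intact heart. Here both numerator and denominator are recovered nuclei, so no correction is needed.

The share is 140,000 divided by 280,000, or 50%. I'll report: "Of 280,000 nuclei passing quality filters, pooled across 41 hearts, 140,000 (50%) were classified as cardiomyocyte nuclei by their membership of clusters marked by cardiac troponins."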